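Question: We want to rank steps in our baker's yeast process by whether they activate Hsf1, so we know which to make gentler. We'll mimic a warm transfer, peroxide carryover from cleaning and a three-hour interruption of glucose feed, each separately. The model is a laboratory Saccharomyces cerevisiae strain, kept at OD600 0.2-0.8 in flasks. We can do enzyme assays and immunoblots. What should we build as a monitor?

Best answer: People will warn you that dense cultures blunt heat induction, but your density range avoids that. The harder part is asking a single gauge to compare unlike disturbances. If each reaches the regulator by its own path and favors its own target genes, the ranking partly reflects which gauge you chose.

You have heat, oxidation and starvation. Pick a monitor for its handsome heat response, and it could make either the cleaning residue or the feed interruption look harmless, leaving that step unfixed.

Specifically, lacZ behind a synthetic heat shock element (HSE) can reveal peroxide and nearly overlook starvation. GFP-tagged Hsp26 and Btn2 can reveal starvation and nearly overlook peroxide. All are strongly induced by heat. The reason probably lies partly in the promoters, and reports from different labs conflict, so try it in your own cells.

Build all three in separate strains, with the tags at the native loci. Measure lacZ activity per milligram of protein and the tags against actin. Put each through every simulated step at several intensities and durations, with identically handled mocks. Include millimolar peroxide, and 0.05% versus 2% glucose, where induction may be slight. Tabulate treated over mock, and assign each step the reporters that respond reproducibly. Don't rank by fold changes from different reporters. Flag a step when any one responds, and test Hsf1's involvement by mutating that promoter's HSEs.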